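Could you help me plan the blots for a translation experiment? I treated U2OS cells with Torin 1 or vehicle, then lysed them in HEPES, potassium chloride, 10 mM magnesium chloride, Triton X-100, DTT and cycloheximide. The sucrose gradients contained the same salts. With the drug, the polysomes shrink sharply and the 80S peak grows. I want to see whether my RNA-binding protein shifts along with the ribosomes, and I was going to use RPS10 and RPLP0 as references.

A hasty reading would treat your shrinking polysomes as chemically dissociated ribosomes and reject two useful markers. That concern belongs to lysates given about 30 mM EDTA. There, limited evidence suggests that human RPS10 is almost wholly released into light fractions and RPLP0 is partly released, so subunits must first be located by rRNA.

Your buffers supply magnesium and contain no EDTA. Torin 1 reduces initiation in the living cell, allowing ribosomes to finish translating and accumulate as intact monosomes. Your references are appropriate, and I would proceed as you intended.

1. Assign the 40S, 60S, 80S and polysome regions from each absorbance trace.
2. Load equal proportions of all fractions beside input, and probe for your protein, RPS10 and RPLP0.
3. Express each band as a share of that protein's total across its gradient, using unsaturated exposures.
4. Compare the polysomal share between drug and vehicle across independent cultures.

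If your protein moves out of the heavy fractions together with the references, that supports association with ribosomes or the messages they are translating.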